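The standard Listeria typing PCR is meant to infer surface serotype from marker genes. Some strains have gained or lost those genes while keeping their antigens, so they give the 1/2b pattern and swell that serotype's count.

The fly driver 4xhand-GAL4 is meant to target the heart, but probably also acts in wing pumps. Silencing calcium entry genes with it damages wings, and the resulting early deaths are charged to the heart. Both tools select more than their names promise.

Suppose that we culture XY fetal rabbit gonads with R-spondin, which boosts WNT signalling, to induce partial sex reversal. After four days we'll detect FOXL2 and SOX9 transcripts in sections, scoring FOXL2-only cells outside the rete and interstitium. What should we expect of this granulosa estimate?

Again a selector is used beyond its tested range, where it may gather extra members.

| Selector | Intended | Also reached |
|---|---|---|
| PCR pattern | Serotype 1/2b | Other serotypes |
| Driver | Heart | Probably wing pumps |
| FOXL2 without SOX9 | Granulosa cells | Possibly supporting-like cells |

Suspect a high estimate. In XY Znrf3 mutant mice, feminised supporting-like cells expand and appear to spread past the rete, defeating anatomical exclusion. To check rabbits, add a PAX8 probe, examine the poles, and list even weakly double-positive cells separately. No known marker distinguishes the types cleanly, so treat the remainder as candidates until single-cell sequencing with matched XX and XY controls confirms their identity.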